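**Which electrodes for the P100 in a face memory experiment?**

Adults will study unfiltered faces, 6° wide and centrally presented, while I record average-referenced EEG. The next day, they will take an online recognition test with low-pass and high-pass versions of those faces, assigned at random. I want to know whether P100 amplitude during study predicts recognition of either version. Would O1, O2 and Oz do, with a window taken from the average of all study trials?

Go ahead with O1, O2 and Oz, and choose your window from the combined study trials.

Those electrodes become a concern when the ERP is evoked by small, central high-pass faces. In average-referenced adult recordings, such faces can give a negative occipital peak at P100 time, and combining conditions can hide it. Results differ between labs, so anyone recording responses to those images should check each condition's polarity and plan on PO7 and PO8.

Your filtered faces appear only in the next day's online test. Every EEG epoch comes from an unfiltered face, and the version someone sees tomorrow cannot alter today's waveform. Random assignment also means that your two sets of study trials should share polarity and timing.

Give the waveforms the routine look to confirm a clear positive peak before the N170. Set one window around that peak, wide enough that individual peaks do not land on its edges. Then extract the occipital amplitudes and relate them to recognition of each test version.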